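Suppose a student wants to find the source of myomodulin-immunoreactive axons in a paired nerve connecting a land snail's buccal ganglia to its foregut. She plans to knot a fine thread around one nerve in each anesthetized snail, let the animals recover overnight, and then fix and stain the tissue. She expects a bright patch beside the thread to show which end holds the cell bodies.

**1. Why might her plan give no answer even if the surgery and antibody both work?**

She is allowing for only one kind of change, at one early time. When a tie severs a peptidergic nerve in a mollusc, staining can fall on the side separated from the cell bodies while the connected side shows no detectable increase. That fall can take about three days to become dependable. An overnight sample could therefore look normal, and even a later sample could seem negative to someone searching only for a bright patch. The pattern and timing have not been established for her snail and peptide, so she should measure both loss and gain.

**2. How should she run the experiment?**

She should tie one nerve, leaving enough length to measure on either side, and keep its partner intact. She should fix one group three days after surgery and another later. From each snail she should remove both nerves with the ganglia attached, stain them together, and image them with identical settings.

She then measures mean pixel intensity on the ganglion side of the tie, on the foregut side, and in matching regions of the intact nerve. Dividing each tied region's mean by its intact counterpart's gives a ratio below one for fading and above one for brightening. The intact nerve is essential, since comparing the two tied segments alone cannot distinguish loss in one from gain in the other.

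**3. How does she get from those measurements to the cell bodies?**

Fading on just one side points to cell bodies on the other, so a dim ganglion side would direct her to the foregut. Brightening suggests cell bodies on the bright side. No change calls for trying a longer interval, while fading on both sides could reflect injury or mixed origins and leaves the decision to backfills.

To confirm the source, she should backfill toward it, starting with the cut end in 5% biocytin in water for 48 hours at 4°C. She should then immunostain and search several preparations for double-labeled cell bodies.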